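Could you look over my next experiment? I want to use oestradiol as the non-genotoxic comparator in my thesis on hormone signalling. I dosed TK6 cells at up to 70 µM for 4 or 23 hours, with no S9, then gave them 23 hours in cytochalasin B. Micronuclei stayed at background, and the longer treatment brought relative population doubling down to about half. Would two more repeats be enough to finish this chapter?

Add a 48-hour exposure before you give it that label. Repeating your present schedule could just reproduce a false negative, because oestradiol can suppress growth within a day yet need longer to produce micronuclei. Your recovery period doesn't cover this, perhaps because stalled cells have to divide with the compound still there.

Run your two existing arms beside the new one. Wash the new cultures at hour 48, add cytochalasin B at 4.5 µg/mL, and harvest at hour 71 with their own controls. Keep everything under a million cells/mL and log any dilutions.

Try tightly spaced doses up to roughly 75 µM. Count sister flasks without cytochalasin B, and choose a top dose allowing about half the control doublings.

Aim for three independent runs. A significant, dose-related rise above your historical limits at acceptable toxicity is positive even if only the new arm shows it, so state the exposure time. You need all three arms valid and negative to claim otherwise. This timing has little independent confirmation, which makes your side-by-side comparison worthwhile.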